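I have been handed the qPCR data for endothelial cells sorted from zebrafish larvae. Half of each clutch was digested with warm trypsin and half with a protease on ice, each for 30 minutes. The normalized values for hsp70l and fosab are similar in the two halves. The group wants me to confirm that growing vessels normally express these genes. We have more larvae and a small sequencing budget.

Living cells can transcribe heat shock genes even while being digested on ice, and chilling can induce genes of its own. My matching values could therefore reflect a response to both digests. Evidence on cold digestion is narrow, so I need to measure this in our cells.

Our qPCR cannot tell when a transcript was made, but labeling and sequencing can. I will replicate both digests with 10 mM 4-thiouridine for 30 minutes in the dark, keeping unlabeled digests for background. I will also label intact larvae for 30 minutes and homogenize them directly, remembering that they contain many other cell types.

Treating the RNA with iodoacetamide makes the label read as T-to-C changes. After masking variants, I will divide each gene's conversions by its sequenced reference T bases and flag rates at least five standard deviations above the mean across genes.

High labeling confined to digests points to induction, whereas high labeling in intact larvae too may mean fast turnover. For now, I will report both genes' origin as unresolved.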